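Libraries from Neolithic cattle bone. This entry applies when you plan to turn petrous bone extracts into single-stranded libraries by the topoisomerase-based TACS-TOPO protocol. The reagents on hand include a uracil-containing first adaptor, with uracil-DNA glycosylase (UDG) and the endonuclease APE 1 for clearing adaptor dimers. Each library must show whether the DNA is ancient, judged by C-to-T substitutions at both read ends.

1. Order the first adaptor with a dSpacer, a stable residue without a base, replacing the uracil near its 5′ end. This limits dimers without digestion.
2. Leave out UDG and APE 1, so that both ends keep their damage. In ancient TACS-TOPO libraries, the uracil adaptor with digestion erases 3′ C-to-T, while 5′ damage, yield and mapping rate look normal.
3. Copy the strand with Taq and amplify with a uracil-tolerant polymerase, because damaged DNA contains uracil.
4. Run very low-input libraries on a gel, since dSpacer suppresses their dimers less well.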